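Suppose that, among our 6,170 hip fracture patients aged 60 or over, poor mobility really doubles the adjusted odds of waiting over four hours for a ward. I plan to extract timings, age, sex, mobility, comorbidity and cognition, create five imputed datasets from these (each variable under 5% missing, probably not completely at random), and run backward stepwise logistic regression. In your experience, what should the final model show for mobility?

The first question is whether imputation could manufacture or distort the association. Imputed values inherit the relationships in the imputation model, so omitting the outcome would pull the mobility estimate towards no effect. Here the timings are included, which preserves that relationship, provided the four-hour indicator is represented in the model. Missingness that is not completely at random is also acceptable when the recorded variables explain it. Some may depend on the unrecorded value itself, such as mobility going undocumented in the frailest patients. However, with under 5% missing per variable, those patients would need an extremely different pattern of delay to erase a doubling. A plausible shift is roughly a tenth or two in the odds ratio.

Stepwise selection is the other step that could alter the estimate. Mobility overlaps with age, cognition and comorbidity, so it might be displaced by them or absorb the effect of a discarded variable. But the supposed doubling is already adjusted, and the sample is large. If poor mobility and delay are both reasonably common, the standard error of the log odds ratio would be roughly 0.06 to 0.10, against an effect of 0.69. Correlation would have to be severe for mobility to drop out, and selection inflates borderline effects far more than ones this strong. Any discarded covariates are likely to be weak predictors whose removal changes little.

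The final model should therefore retain poor mobility as a clear independent predictor of waiting over four hours, with an adjusted odds ratio near 2, a 95% confidence interval of roughly 1.7 to 2.4, and p below 0.001. Selection should yield one common model across the five datasets, with estimates pooled by Rubin's rules. The result describes doubled odds, which will be less than a doubled probability if long waits are common.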